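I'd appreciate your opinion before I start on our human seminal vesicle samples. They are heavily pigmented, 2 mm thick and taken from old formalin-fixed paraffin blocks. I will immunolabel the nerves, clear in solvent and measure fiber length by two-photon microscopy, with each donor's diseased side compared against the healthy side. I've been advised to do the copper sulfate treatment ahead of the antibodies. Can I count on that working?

It is the best default, but it isn't certain, because results differ from lab to lab. In thick archival human tissue cleared in solvent, copper after labeling suppresses the signal, while copper beforehand largely removes autofluorescence and keeps the signal. That is known from light-sheet imaging, and you should assume it for two-photon too. Compare spare pieces treated before, after and not at all, using the same settings. Expect the clearest fibers with pretreatment, and on seeing that, bleach, treat with copper, wash thoroughly and then label both sides from every donor.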